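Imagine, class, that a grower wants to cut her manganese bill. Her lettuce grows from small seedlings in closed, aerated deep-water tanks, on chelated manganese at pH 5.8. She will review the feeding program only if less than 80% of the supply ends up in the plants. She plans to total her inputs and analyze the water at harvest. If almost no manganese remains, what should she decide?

She can't decide from the water. In lettuce grown like hers, about half the supplied manganese appears in neither plants nor solution, so apparently perfect efficiency can conceal a result well below her threshold. Depletion shows only the most the crop could have absorbed. Nor will a standard deduction help, because the gap varies between systems from zero to over half, without an established explanation.

She should dry whole plants, multiply every part's dry mass by its manganese concentration, sum, and scale to the tank. If that total is below 80% of her inputs, she reviews the program.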